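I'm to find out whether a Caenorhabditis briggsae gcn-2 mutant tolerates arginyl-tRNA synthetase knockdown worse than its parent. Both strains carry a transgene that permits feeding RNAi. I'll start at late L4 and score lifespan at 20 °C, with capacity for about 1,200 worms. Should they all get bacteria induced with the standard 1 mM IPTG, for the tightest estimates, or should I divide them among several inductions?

The treatment here removes something that neither strain can live without, and I'm hoping to see one cope better than the other. That requires coping to be possible. A protective pathway can probably make up for part of an essential function, but not for nearly all of it. Beyond that point, having the defence buys no time.

GCN-2 is my defence, and tRNA charging is what I'm taking away. If full induction takes too much, the parent will die as fast as the mutant. Extra worms would just give me a more precise zero, and I'd wrongly dismiss the gene.

This happens in C. elegans. With the corresponding RNAi, gcn-2 mutants match wild type when cultures get 1 mM IPTG, yet live roughly 10–15% less than wild type at 0.25 mM. For C. briggsae it's only a suspicion, since uptake and the clone both differ, but comparing doses should settle it.

So I'll divide the worms, because maximal knockdown can hide the sensitivity I'm looking for. A small pilot on the parent will cover 0.1, 0.25 and 1 mM, with induction time and bacterial density fixed and plate IPTG initially matched to each culture. My provisional target is a 15–20% loss of lifespan. Then I'll run both strains at that dose and one neighbouring dose, each against identically induced empty vector, and compare the fraction of life that each loses.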